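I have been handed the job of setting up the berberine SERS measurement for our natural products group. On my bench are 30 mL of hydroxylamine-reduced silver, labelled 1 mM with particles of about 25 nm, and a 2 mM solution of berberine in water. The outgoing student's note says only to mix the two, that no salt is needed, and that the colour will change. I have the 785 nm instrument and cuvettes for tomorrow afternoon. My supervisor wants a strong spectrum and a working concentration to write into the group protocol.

My instinct is to use 50 µM and be sure of covering the silver. But if no salt is needed, berberine must be doing the aggregating, so choosing its concentration means choosing the aggregates. I should expect the best signal around 1 µM, several times less from 10 to 100 µM, and none at 0.1 µM. Perhaps a little neutralises the particles and a lot recharges them, though I should not write that down as fact.

Could I calculate a monolayer instead? That is c = Nπd²/a, from molar particle concentration, diameter and molecular footprint. Depending on how I estimate N, I could get roughly 0.2 to 5 µM, which tells me nothing about where the top is.

I will dilute the stock a hundredfold to 20 µM, add 40 µL to 760 µL of colloid, and collect straight away. That is my 1 µM sample.

A protocol deserves a check, since that figure is approximate and specific to the recipe. I will run 0.1, 1, 10 and 100 µM in separate portions, then fill in around the best, probably with 0.5, 2 and 5 µM. I will keep the delay after mixing identical and compare areas from 1242 to 1308 cm⁻¹. Repeats will wander by 5-10%, so I will not chase smaller gains.

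Each mixture also gets an extinction spectrum. I want the one whose band near 700 nm is strongest. The promised colour change cannot decide it, because an overdose aggregates silver as well. Then I will normalise a few other Raman bands and see whether they trace the same curve, which would count against the molecules simply reorienting.

The protocol needs some warnings too. Anyone with a weak spectrum should try less berberine in fresh colloid before discarding it. Batches must be compared at one concentration, and unknowns need a dilution to show which side of the peak they are on. For salty samples or plant extracts, I will have to scan again.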